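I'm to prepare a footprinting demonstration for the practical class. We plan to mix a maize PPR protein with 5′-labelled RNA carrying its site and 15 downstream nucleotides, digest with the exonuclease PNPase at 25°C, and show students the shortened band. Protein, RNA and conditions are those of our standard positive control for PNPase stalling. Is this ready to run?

I pause at those downstream nucleotides, because binding will show only if the protein also withstands a moving enzyme. Any test with a second demand can lose true positives. With a yeast PPR protein, an 8-nt tail can apparently let PNPase run through the site, probably by displacing the protein. Labs report mixed results, so with an untried binder I'd check, ending the RNA 0–1 nt after the site and scoring full-length survival.

But that failure needs a protein that gives way. Ours is the stalling control, a proven barrier on this very RNA under these conditions. I'll keep the tail, run the protocol as written, and have the students score the shorter band.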